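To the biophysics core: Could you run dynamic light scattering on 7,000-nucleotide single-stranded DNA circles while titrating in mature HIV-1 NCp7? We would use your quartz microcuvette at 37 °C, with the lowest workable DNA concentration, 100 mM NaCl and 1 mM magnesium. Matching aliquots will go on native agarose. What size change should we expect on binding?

Reply: Our instrument reports how much room a particle takes up, and a loose strand is mostly solvent. Fastening its segments together makes it smaller even though material is being added. If you wait for growth, you may pass over NCp7 binding and record particle fusion in its place.

Expect shrinkage first, perhaps by a third or so, although your buffer may alter that. On the gel, dilute circles compacted by near-saturating NCp7 in magnesium travel ahead of free DNA. Smears and well signal mark separate aggregation, which is helped along by concentration, protein excess, linear molecules and low salt or magnesium.

Scattering may require enough DNA to obscure the compact stage, so please send two concentrations at matched ratios, with closely spaced points around one protein per 8–10 nucleotides. Include a gel series at 1 ng/µL, and check whether the smallest particles correspond to the fastest band.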